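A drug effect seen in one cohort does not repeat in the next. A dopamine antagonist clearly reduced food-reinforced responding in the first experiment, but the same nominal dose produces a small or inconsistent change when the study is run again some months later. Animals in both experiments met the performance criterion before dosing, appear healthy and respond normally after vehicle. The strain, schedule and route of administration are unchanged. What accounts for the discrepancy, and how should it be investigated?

The likeliest explanation is that the second cohort received less active drug, although differences in training or motivation can look the same. Normal vehicle performance excludes none of these.

- Preparation may have changed through aged stock, incomplete dissolution or confusion between salt and free base weights. Compare records, then make fresh solution from a new lot, checking pH and clarity before any filtration.
- Training may have been longer. Well-practised responses can become less sensitive to dopamine blockade, so match total sessions as well as the performance criterion.
- Motivation may be higher. Match percentage of free-feeding weight, feeding time and reinforcer, since hungrier animals can resist a modest dose.
- Exposure may differ. Standardise injection technique and pretreatment interval, and compare age, sex and previous dosing.

After reviewing the records, the quickest test is a counterbalanced comparison of vehicle, the current preparation and a fresh one, measuring both responding and spontaneous locomotion. If only fresh drug works, preparation was responsible. If both suppress locomotion but spare responding, the drug is active. Training or motivation could explain that, but so could marginal exposure, since spontaneous movement can fall before practised responding does. If the drug enters the brain slowly, pilot a longer pretreatment interval. If neither preparation affects either measure, check delivery and timing, ideally with plasma concentrations.

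Should the discrepancy persist, test half, the same and twice the original dose. These curves can be steep, and a small first cohort may also have overestimated the effect.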